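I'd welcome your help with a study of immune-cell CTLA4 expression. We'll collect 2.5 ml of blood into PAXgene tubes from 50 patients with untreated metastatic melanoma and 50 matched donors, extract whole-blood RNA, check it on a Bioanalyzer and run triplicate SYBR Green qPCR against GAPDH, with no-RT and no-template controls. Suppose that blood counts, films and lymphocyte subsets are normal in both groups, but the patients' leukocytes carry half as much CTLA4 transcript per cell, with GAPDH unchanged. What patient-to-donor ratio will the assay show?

I start with what ends up in the tube. PAXgene lyses the blood cells and stabilises their RNA at collection, so the assay measures all the CTLA4 transcript in the sample relative to all the GAPDH. Most of the CTLA4 normally comes from T cells. A shift in cell proportions could therefore mimic or hide a change per cell, for instance if extra neutrophils added GAPDH while lymphocytes fell. With normal counts and subsets in both groups, I have no reason to expect a shift approaching twofold.

I also wonder about circulating melanoma cells, since they can express CTLA4 and their RNA would be extracted along with everything else. As a rough estimate, 2.5 ml of blood holds 10 to 25 million leukocytes, including 2 to 4 million T cells. Circulating tumour cells, even in metastatic disease, usually number from none to a few tens in that volume, and the normal films argue against an exceptional, leukaemia-like burden. Even if I generously allow 100 tumour cells against 3 million T cells, each would need about 3,000 times the CTLA4 transcript of an average donor T cell just to move the ratio from 0.5 to 0.6. That is implausible, and their contribution to GAPDH would be negligible too.

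I therefore expect a patient-to-donor ratio of about 0.5. With amplification efficiencies near 100%, CTLA4 will cross threshold about one cycle later in patients after normalisation to GAPDH, giving a ΔΔCt of about +1, and that difference will reflect the lower expression in their leukocytes.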